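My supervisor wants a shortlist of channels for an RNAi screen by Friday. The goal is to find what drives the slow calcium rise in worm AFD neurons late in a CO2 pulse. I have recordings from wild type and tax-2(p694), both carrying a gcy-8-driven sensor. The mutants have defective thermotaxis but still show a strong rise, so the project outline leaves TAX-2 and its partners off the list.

That exclusion assumes p694 is a null in AFD, but it is a promoter allele. The late rise is enhanced in p694 and disappears in the null ot25, so we could spend months seeking the wrong channel. Before ordering clones, I will image both alleles and score the dip, late rise, and removal spike separately. The null weakens gcy-8 expression, so I must keep and genotype dim worms, lengthen exposures, and match the controls. Some response does survive in the null, and only that part justifies screening for another pathway.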